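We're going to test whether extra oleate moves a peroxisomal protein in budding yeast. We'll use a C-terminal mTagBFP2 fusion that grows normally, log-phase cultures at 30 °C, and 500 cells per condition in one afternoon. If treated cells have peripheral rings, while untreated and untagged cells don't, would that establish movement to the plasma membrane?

**Best answer:** All those cells share one label, and more counting cannot remove a label's influence on its carrier's contacts. Two peptides assembling into fibers can appear to mix differently when their dyes are swapped, probably because each dye perturbs them differently.

Your equivalent of the dye could have you reporting transport that never happens. Many mTagBFP2 fusions in budding yeast display an artifactual surface ring in some experiments only, for reasons still unknown. Untagged controls, normal growth and even a membrane marker cannot exclude it.

Swap in GFP without changing promoter, linker, terminus or copy number. Compare both fusions, with and without oleate, on three or more days, keeping daily ring frequencies separate. Movement is credible only if GFP reproducibly shows it too.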